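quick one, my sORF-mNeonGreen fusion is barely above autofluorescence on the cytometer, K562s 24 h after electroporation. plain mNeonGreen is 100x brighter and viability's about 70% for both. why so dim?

Most likely the microprotein is getting the fusion degraded, which is common with sORF products. The bright control and matching viability suggest the electroporation is fine. In order, I'd consider these:

1. The fusion is unstable. Give half the culture 10 µM MG132 for four hours and half DMSO. A rise points to the proteasome. Try moving mNeonGreen to the other end.
2. Translation starts poorly. If you kept the native UTR, a weak Kozak or a non-AUG start, try matching the control's start context. Sequence the plasmid too, for a leftover stop codon or frameshift.
3. Less DNA got in, because that prep is poor. Co-electroporate mCherry and gate on red cells. If red is also low, make a fresh endotoxin-free prep.

You can run the MG132 and mCherry checks together. If it's still unclear, sORF-P2A-mNeonGreen largely separates translation from stability: bright cells mean the fusion was being made and lost. If that's dim too and you cloned the sORF alone from inside another coding sequence, try adding back its native upstream sequence, which may help ribosomes recognize the start. If it's simply a scarce protein, HiBiT is much more sensitive, though you lose the single-cell readout.

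When you reclone with mNeonGreen downstream, drop its own ATG so free fluorophore can't fool you.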